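A pain researcher would naturally assume that a drug given under anesthesia still works once the rat wakes. Yet chemically activating spinal support cells, which makes awake-dosed male rats oversensitive to touch, can leave anesthetized-dosed rats unchanged. Touch and movement during the first minutes are probably required. I take from this that quiet conditions can remove something an effect depends on.

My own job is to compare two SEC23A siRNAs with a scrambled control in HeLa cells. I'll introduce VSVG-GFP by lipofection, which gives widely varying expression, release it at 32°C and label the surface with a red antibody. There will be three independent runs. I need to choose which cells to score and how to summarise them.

I could easily end up testing mostly undisturbed cells, where a missing component has little occasion to matter. The knockdown corresponds to the drug, heavy cargo traffic to touch and movement, and a comfortably dim cell to the sleeping rat. Choosing typical cells would make both siRNAs look nearly inert.

The resemblance is only one of logic. The rat seems to need a timely cue, whereas my cells need a workload, which some will already carry. I can fix this in the analysis.

The particular fact to remember is that SEC23A depletion slows delivery by about 10% in low-to-medium expressers and about 30% in high ones, probably because SEC23B covers ordinary loads. I'll score all healthy, cargo-positive cells, including the brightest and those with no surface signal. Each run's control will set three expression classes, with its top fifth as high. For each siRNA, I'll report median surface-to-total signal relative to control, class by class.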